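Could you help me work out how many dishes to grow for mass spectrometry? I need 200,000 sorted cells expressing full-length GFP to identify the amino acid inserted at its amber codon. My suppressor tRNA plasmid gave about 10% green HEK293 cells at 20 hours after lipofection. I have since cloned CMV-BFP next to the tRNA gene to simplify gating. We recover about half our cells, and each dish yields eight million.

Your old percentage suggests four million cells, but it may not survive that cloning step. An active Pol II unit such as CMV-BFP can interfere with a Pol III gene on the same plasmid, dropping readthrough-positive cells to less than 2% at your harvest time. You could still see abundant blue cells and normal brightness in the few green ones.

I would return to the original plasmid and co-transfect BFP separately. Check its backbone for a mammalian resistance cassette too. Don't spend time flipping BFP, since tandem and convergent layouts both suffer.

This effect has not been widely characterized, so run the original, the new construct and the two-plasmid mixture side by side. Match plasmid copies, balance mass with promoterless DNA, and set the green gate using reporter plus BFP without tRNA. Record green cells out of all live cells at 12 and 20 hours.

Then divide 200,000 by the product of the endpoint fraction and 0.5. If you must order supplies for the combined construct now, assume 1%. That means 40 million cells, or five dishes.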